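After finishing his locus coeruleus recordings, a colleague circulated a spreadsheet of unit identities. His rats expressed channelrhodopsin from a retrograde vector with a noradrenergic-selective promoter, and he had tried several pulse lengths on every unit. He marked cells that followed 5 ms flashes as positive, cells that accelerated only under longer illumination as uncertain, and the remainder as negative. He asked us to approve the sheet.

This pattern arises when slowly charging neurons receive photocurrents of different sizes. Strongly expressing cells reach threshold within milliseconds, whereas the weak expression common after retrograde labelling produces spikes that come tens of milliseconds later and scatter in time. His positive and uncertain columns therefore probably separate strong from weak expression. Shelving the uncertain column costs as much as rejecting it, roughly a third to a half of the light-excited units.

Timing rules protect against synaptic excitation, but driving these noradrenergic cells appears to suppress their untransduced neighbours.

We asked him to compare each unit's spike counts during 1 s pulses with those in the second before. A consistent rise (paired permutation test, p < 0.01) with an unchanged waveform earns a tag, however poor the locking. Uncertain should mean only poor isolation, inconsistent responses or doubtful illumination.

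The case against indirect excitation rests on young rat slices, and other groups report mixed findings. He should confirm that expression is restricted to dopamine β-hydroxylase-positive cells and collision-test slow units in his next recordings.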